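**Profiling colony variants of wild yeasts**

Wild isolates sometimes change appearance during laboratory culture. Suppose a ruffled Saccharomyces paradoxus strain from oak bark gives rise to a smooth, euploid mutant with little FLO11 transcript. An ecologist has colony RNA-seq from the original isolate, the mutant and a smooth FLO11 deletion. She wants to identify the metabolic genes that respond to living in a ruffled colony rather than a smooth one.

A response caused by smoothness should occur however the colony became smooth. The best estimate therefore comes from whichever equally smooth mutant changes expression least. A FLO11 deletion can be a poor choice. In S. cerevisiae it can disturb many genes, including the upstream regulators TEC1 and MGA1, while another smooth mutant barely differs from its parent. Two strains short of Flo11 may thus agree for reasons unrelated to shape.

Delete a cell wall gene such as CIS3 in the original isolate, and keep two independent transformants. Evidence for this control comes from one S. cerevisiae background, so confirm that the colonies are smooth and retain most FLO11 expression. If they fail either check, try other structural genes.

Sequence all strains together and calculate log2 fold changes against the original isolate. Plot each deletion against the spontaneous mutant and compare the largest responses, since overall correlations can conceal differences in size. Metabolic genes that shift similarly in all smooth strains are candidate responses to shape. Those shared only with the FLO11 deletion are consistent with a response to reduced Flo11.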